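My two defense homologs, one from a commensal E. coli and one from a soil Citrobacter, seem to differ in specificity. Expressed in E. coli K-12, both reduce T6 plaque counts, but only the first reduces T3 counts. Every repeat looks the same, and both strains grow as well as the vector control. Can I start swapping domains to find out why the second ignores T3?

First measure multiplication in liquid for all four pairs. The second homolog might reduce T3 yield without preventing plaques, which repeat counts would never reveal.

Infect matched exponential cultures, including the vector control, at 0.001 phage per cell. Collect once control phage has risen at least a hundredfold and is still climbing. Remove cells, titer on undefended K-12, and calculate log10(control titer / homolog titer) across three biological replicates.

Support for liquid's greater sensitivity is limited to one family, so read both assays together. Swap domains if the specificity difference holds.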